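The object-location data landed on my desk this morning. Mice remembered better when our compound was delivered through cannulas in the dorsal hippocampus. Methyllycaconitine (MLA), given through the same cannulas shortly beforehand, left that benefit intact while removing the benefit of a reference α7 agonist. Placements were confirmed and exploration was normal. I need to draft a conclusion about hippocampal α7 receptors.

Stamping this "inconclusive because MLA barely reaches the brain" would throw away a sound result. That objection belongs to systemic dosing, which may occupy only a sixth or so of brain α7 receptors. Findings on that vary by laboratory, so with systemic dosing I would measure occupancy before settling on a blocker. Here MLA went straight into the tissue that received our compound, and the reference agonist confirms that it acted there. I'll make the ordinary interpretation and write that the results argue against a requirement for local α7 channel activation.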